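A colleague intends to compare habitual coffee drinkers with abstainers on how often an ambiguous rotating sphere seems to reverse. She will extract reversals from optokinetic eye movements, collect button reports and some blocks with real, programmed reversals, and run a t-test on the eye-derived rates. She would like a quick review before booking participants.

Eye-derived counts combine real switches caught with false ones added. In young adults' moving-dot rivalry, at least one detector overcounts slow switchers and undercounts fast ones despite correlating well with references. Spheres need their own check, so plot each group's detected rates against reports and programmed reversals, with the identity line.

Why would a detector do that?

The cause is unsettled. It might add false events steadily while missing a fixed share of real ones.

If both groups share one flattened line against each reference, call the gap a probable underestimate. With unequal or unknown errors, it could err either way, so confirm it independently.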